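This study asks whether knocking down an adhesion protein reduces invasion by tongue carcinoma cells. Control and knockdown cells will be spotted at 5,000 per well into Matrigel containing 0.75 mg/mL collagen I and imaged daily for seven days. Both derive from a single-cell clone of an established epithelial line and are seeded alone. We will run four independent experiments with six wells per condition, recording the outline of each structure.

The usual analysis compares outlines in a collagen-containing gel, and its flaw is that a contracting gel can shrink those outlines and imitate reduced invasion. That problem arises when dense cultures carry their own fibroblasts, which pull on collagen and can ruin the gel in about five days. Such cultures call for pure 4 mg/mL Matrigel, with invasion driven by a 1:1 mixture of complete endothelial and fibroblast-conditioned media.

Our wells contain only a cloned epithelial line, so there are no fibroblasts to do the pulling. We will keep the collagen and analyse as usual.

1. Segment every image with the same settings, blind to condition.
2. Take day-seven area divided by starting area as the primary outcome.
3. Calculate perimeter²/(4π × area) as a secondary measure of irregularity.
4. Average the log area ratios within each condition and experiment, then compare conditions with a paired t-test across the four experiments.
5. Report the fold difference and its 95% confidence interval, alongside viability to help distinguish reduced invasion from poorer growth.

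Routine image review will exclude wells with bubbles or damaged gel.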